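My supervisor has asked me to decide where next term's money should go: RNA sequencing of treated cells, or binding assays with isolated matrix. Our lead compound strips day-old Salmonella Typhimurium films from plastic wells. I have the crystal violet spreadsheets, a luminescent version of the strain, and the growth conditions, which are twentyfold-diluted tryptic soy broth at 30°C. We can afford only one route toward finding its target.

The choice turns on whether dispersal needs working cells, so I should arrest metabolism and see whether the compound still acts. Everything depends on the arrest being real. At the familiar 0.02–0.2% sodium azide, the film could keep responding, and I would spend our money on matrix chemistry by mistake. I should expect to need nearer 6% (w/v) for two hours.

First, I'll dissolve azide in our broth. For 6%, that means 0.60 g brought to 10 mL, or 0.92 M. This could be a fatal amount, so weighing belongs in the fume hood.

Second, I'll replace the spent medium on grown films with a series from 0.5% to 10%, leaving some wells without azide, and collect light readings four times an hour overnight. The 6% guideline has little replication behind it, so my curves decide. I'll take the least azide and time that reach background and keep it there for the whole experiment.

Third, I'll pretreat fresh films and split them four ways: compound plus azide, vehicle plus azide, compound alone, and vehicle alone. The first pair must stay at full strength or the cells will wake up. A duplicate plate will show whether darkness holds with compound present.

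Fourth, after two and four hours, I'll wash out the azide before anything acidic touches the wells, then stain. Using blank-subtracted values, percent remaining is 100 × compound absorbance / matched vehicle absorbance.

Fifth, I'll check that azide itself leaves the biomass in place, count viable cells, and run equimolar sodium chloride, 5.4% for 6% azide, to assess salt stress.

If dispersal halts and then resumes on washout, I'll recommend sequencing. If it persists despite confirmed suppression, I'll recommend binding assays. If neither arm disperses, I can't choose until I've checked viability and retested the compound on films that never saw azide.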